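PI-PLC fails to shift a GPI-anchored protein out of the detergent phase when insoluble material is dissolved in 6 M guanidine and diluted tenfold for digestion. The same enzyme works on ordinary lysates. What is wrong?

The likeliest problem is the remaining 0.6 M guanidine, which is enough to block digestion. Bacterial PI-PLC is inhibited by high salt, and guanidine is also a denaturant. To check, add 0.6 M guanidine to an ordinary lysate and digest it beside an untreated one. Loss of the shift identifies the buffer as a problem.

The causes and fixes, in order, are:

1. Guanidine inhibits the enzyme. Its exact tolerance is uncertain, so aim for about 0.04 M or less. Dilute into cold 1% Triton X-114, separate the phases, and wash the detergent phase three times with 20 mM Tris, pH 7.5, 150 mM NaCl. Your protein stays concentrated in the detergent while the guanidine washes out. Redilute in low-salt Tris and digest with about 1 U/ml for 1 to 2 hours at 37°C, mixing often.
2. The protein reaggregates on dilution, hiding the anchor or sedimenting with the detergent. Spin the diluted sample cold, before phase separation, and see whether it pellets. If so, reduce it with DTT while in guanidine and dilute with detergent already present. Alternatively, boil the original pellet in 1% SDS and dilute at least twentyfold into 2% X-114.
3. This pool has an acylated inositol, which resists PI-PLC. Suspect this if a spiked, sensitive GPI protein shifts in the same tube while yours does not. Use GPI-PLD or nitrous acid deamination instead.

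Carry a mock digest and your ordinary lysate through whichever procedure you choose. Judge cleavage mainly by loss from the detergent phase, since delipidated protein can bind PVDF poorly.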